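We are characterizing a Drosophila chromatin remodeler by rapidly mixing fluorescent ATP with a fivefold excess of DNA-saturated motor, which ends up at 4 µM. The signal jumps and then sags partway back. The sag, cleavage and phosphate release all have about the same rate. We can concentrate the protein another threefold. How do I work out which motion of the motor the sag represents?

Best answer: A labeled nucleotide's fluorescence reports how much is bound as well as the state of its binding site. Your sag could therefore be diphosphate leaving, and that could conceal a small conformational rise. Fast events take on the rate of the slow step before them, so the agreement among your assays cannot identify that step.

Start by measuring the labeled diphosphate's affinity for remodeler on DNA. A plot of observed binding rate against concentration has slope kon, an unlabeled ADP chase gives koff, and koff/kon gives Kd. Product occupancy is approximately [E]/([E] + Kd). If Kd were 12 µM, tripling your protein would only lift occupancy from a quarter to a half.

In that case, screen other labels for a diphosphate Kd near 1 µM, with a triphosphate that still binds rapidly and hydrolyzes. Should none qualify, include release explicitly in your model.

Finally, try ATPγS with the chosen label, confirming negligible cleavage. A slow phase that remains, and whose rate plateaus with increasing protein, favors motion before hydrolysis.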